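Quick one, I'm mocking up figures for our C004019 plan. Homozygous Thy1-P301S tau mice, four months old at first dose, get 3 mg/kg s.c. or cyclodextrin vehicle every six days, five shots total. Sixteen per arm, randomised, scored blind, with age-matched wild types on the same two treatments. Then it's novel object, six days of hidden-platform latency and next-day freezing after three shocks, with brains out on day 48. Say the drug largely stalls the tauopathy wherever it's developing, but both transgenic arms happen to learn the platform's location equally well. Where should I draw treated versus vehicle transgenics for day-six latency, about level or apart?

Latency depends on both knowing where the platform is and how fast the mouse can get there. You've made learning equal, so the arms will only be level if they also swim about equally well.

In this line, at this age, that's unlikely. Thy1-driven P301S tau accumulates heavily in the brainstem and spinal cord, and homozygotes typically develop marked hindlimb weakness by about five to six months. Yours start at four months and reach roughly five and a half by day 48, so the maze falls right in that window. If the drug stalls disease wherever it's developing, it will preserve motor function too, leaving the vehicle mice as the poorer swimmers. As a rough illustration, the same four-metre route takes 20 seconds at 20 cm/s and 33 seconds at 12 cm/s.

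Randomisation and blinding won't remove that gap, because it's a real treatment effect. Nor will the treated wild types reveal it, since they have no motor disease to rescue. I'd add panels for swim speed, path efficiency and probe-trial quadrant preference, and check that the weaker animals can swim safely. In your scenario, the two spatial measures should be similar while speed differs.

Draw the day-six latencies apart, with treated transgenics reaching the platform sooner than vehicle, and caption the gap as preserved swimming ability with equal learning.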